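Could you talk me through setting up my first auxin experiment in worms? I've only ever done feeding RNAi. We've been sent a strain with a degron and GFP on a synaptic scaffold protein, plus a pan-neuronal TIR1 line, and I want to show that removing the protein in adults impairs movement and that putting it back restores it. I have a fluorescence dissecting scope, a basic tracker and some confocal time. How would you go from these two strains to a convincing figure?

Start by crossing the strains to make both loci homozygous, and check that the worms move normally without auxin. Confirm which TIR1 you have: the standard version uses IAA, while F74G uses 5-Ph-IAA, at about 1 to 10 µM.

- Make the plates. Add 400 mM IAA in ethanol to NGM cooled to about 55 °C for 1 mM final, with 0.25% ethanol for controls. Store them dark at 4 °C for up to a month, and seed with concentrated OP50 because auxin slows lawn growth.
- Pilot the depletion. Image day 1 adults at 0, 1, 2, 4 and 24 hours, using the confocal if the puncta are dim. Expect faster loss than with RNAi. Score crawling and swimming every few hours too, since each may lag protein loss by a different amount.
- Pilot the recovery. Move worms to plain plates and check GFP and both behaviours at removal and 6, 24 and 48 hours. Recovery needs new synthesis, so use the shortest pulse that gives your defect and the lowest effective dose, trying 0.1 mM if it stalls. Protein can stay low for days, so a behaviour that is normal at removal may fail while another recovers.
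- Measure movement. Track about 20 worms per group, blind, on three separate days, using plates at room temperature. Compare double, degron-only and TIR1-only strains with and without auxin.

For the figure, show a timeline, identically acquired images, puncta intensity and speed at baseline, depletion and recovery. Include age-matched worms kept on auxin or vehicle throughout, so that recovery can be separated from ageing.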